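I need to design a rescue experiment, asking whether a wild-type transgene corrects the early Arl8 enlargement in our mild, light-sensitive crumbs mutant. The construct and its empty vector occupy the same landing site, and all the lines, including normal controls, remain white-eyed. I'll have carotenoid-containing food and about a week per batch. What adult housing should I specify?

Insertion effects are the familiar concern, but the empty vector at the same site accounts for those. What I have left open is the environment, and this phenotype is conditional on it. A repair can only be demonstrated where the unrepaired system struggles, because under easy conditions everything looks repaired.

With unpigmented, light-sensitive eyes, my instinct would be a few hundred lux. Yet the enlargement needs light, probably because rhodopsin turnover loads the degradative pathway. In a dim incubator all three groups might match, and I could credit the transgene with normal lysosomes that it did nothing to produce, or reject it for doing no better than the vector.

I'll specify five days at 25°C, with 12 hours at 2,100–2,500 lux and 12 hours of complete darkness. This allele keeps an intact retina for ten days on that regime, so I needn't dim the lamps to protect it. All groups will be dissected together, about six hours into the day, and checked with phalloidin. Before scoring rescue, I'll require Arl8 rows in normal controls and larger, brighter compartments in empty-vector mutants from the same batch.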